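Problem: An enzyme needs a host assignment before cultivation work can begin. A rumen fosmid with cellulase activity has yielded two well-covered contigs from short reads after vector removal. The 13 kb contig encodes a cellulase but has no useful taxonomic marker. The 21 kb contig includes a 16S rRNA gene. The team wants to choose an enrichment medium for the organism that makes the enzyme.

A quick assignment from the 16S gene could send the team after the wrong organism. Ligation can place fragments from two species in one circle, with a full backbone at each boundary. Short-read assembly reduces the backbones to one, and vector removal leaves what resembles a broken insert. Size offers no protection, because 34 kb plus two 7.5 kb backbones is a packageable 49 kb.

Before choosing a medium, prepare DNA from a restreaked colony and obtain long reads. Leave the vector in the assembly, and accept the circle only if reads traverse every backbone and reach unique sequence at both ends. Check it with an enzyme whose only site lies in the vector. One backbone gives one fragment and two give two, with sizes summing to the assembled length.

If the contigs join without intervening vector, use the marker as usual. If vector divides them, classify each separately, since the 16S gene then says nothing about the cellulase's owner. Until you know, report the host as unassigned and the linkage as unknown.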